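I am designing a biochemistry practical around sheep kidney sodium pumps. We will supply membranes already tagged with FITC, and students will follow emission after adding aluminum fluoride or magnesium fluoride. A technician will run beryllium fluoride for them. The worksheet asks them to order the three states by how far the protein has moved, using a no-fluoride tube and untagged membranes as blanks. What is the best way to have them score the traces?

The pairing of aluminum fluoride with a fluorescein tag is what I would change first. It can produce a large nonspecific loss of fluorescence, which your class would score as the biggest movement. Both blanks would look fine, as one has no fluoride complex and the other has no tag. Teach the aluminum state from structures instead.

Replace that tube with 5 mM MgCl₂ plus 5 mM phosphate, which makes authentic E2P. Omit potassium and keep sodium low and equal throughout. Have students compare it with magnesium fluoride (5 mM MgCl₂, 10 mM NaF) and the technician's beryllium run (1 mM BeSO₄, 4 mM NaF). They should record for seven half-times or more, correct for added volume and drift, and report 100 × (plateau − baseline)/baseline. Ask which analog resembles E2P in both direction and extent.

This warning rests on the gastric enzyme, so rehearse with your kidney preparation. Challenge free dye and denatured tagged membranes with each full mixture, keeping an eye on pH. Use aluminum only if both stay steady at a completely inhibitory concentration.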